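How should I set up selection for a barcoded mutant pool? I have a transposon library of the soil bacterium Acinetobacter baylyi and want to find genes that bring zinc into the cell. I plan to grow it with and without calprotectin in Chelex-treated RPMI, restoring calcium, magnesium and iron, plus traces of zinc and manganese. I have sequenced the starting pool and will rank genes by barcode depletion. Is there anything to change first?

A barcode becomes depleted when its carrier completes fewer doublings than the rest of the pool. Calprotectin captures manganese as well as zinc, so in your medium even cells with working zinc transporters may stall for lack of manganese. Uptake mutants then keep pace and score as neutral.

Run the main selection with 25 µM final MnCl₂ and no added zinc, keeping your other salts. Calprotectin's manganese capacity in µM is its dose in µg/mL divided by 24, so even 400 µg/mL holds only about 17 µM.

Pilot 0–400 µg/mL, then score each selected pool against the same medium without protein. Include pools given neither metal, 25 µM zinc alone, and both metals. Good candidates drop out with manganese alone and recover with zinc. Recovery by itself proves little, since excess zinc also fills the protein's manganese site. Confirm hits individually with the chelator TPEN and complementation.

Support comes from one mutant in one species, and other labs report mixed results, so first check manganese tolerance and whether a known uptake mutant separates from wildtype.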